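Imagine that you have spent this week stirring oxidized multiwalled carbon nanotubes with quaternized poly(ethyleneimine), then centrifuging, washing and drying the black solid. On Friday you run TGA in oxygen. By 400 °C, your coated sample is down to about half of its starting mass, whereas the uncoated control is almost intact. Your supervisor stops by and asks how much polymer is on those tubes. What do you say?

Say that you need nitrogen figures first. Once coated, the tubes seem to burn along with the polymer, and your uncoated control cannot reveal that. This explanation is inferred, but the overestimate can be two- to threefold.

So get elemental analyses of the clean coated solid, the oxidized tubes and the exact quaternized polymer. Subtract the tubes' nitrogen percentage from each of the other two, then divide the coated difference by the polymer difference. That is your polymer fraction. Until you have it, report the mass loss and leave the composition open.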